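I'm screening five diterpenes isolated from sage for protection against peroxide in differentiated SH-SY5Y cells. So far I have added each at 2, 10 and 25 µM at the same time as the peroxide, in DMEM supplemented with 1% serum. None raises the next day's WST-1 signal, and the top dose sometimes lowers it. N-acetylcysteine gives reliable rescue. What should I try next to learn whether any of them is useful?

Most people would try an overnight pretreatment, reasoning that N-acetylcysteine has validated everything except timing. However, N-acetylcysteine rescues in DMEM and Neurobasal alike. Another compound can look inert in DMEM with 1% serum and still protect in Neurobasal when added at the same moment as peroxide. Vary the medium first.

Begin with six days of differentiation in 10 µM retinoic acid. With one day to go before dosing, replace the medium with phenol red-free Neurobasal-A, 0.4% antioxidant-free B27 and antibiotics, without serum. Maintain a second set in high-glucose DMEM with 1% serum. If material allows just one set, choose Neurobasal.

Next, titrate peroxide for each set. A dose that removes about a third of viability in DMEM may remove about two thirds in Neurobasal, so include matched injury levels to equalize the scope for rescue. Check each diterpene alone in every medium and differentiation state you use, as your top dose may be toxic.

Then apply compounds and peroxide together for 24 hours. Useful ranges are narrow, so try 1, 2.5, 5, 7.5 and 10 µM where tolerated. Run 1 mM N-acetylcysteine, and add 5 µM carnosic acid as the reference that responds to medium.

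Read LDH as well as WST-1, checking both for interference in wells without cells. Within each medium, percent protection is 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone). Report confidence intervals, and claim a difference between media only if the compound-by-medium interaction supports it.

Record your existing results as no protection detected in DMEM at that injury level. If even carnosic acid does nothing in Neurobasal, verify its stock and the injury before believing other negatives.

The medium effect is unexplained and rests on one compound from one laboratory, so your paired plates are the real check. Any hit will need separate testing against other insults, in neurons or in animals.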